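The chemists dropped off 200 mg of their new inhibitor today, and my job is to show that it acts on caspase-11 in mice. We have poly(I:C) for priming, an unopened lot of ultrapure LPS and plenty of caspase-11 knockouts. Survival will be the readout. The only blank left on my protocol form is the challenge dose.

The customary choice is a dose that kills wild types and spares most *Casp11*−/− mice, but a mere TLR4 antagonist can pass that test. Even after poly(I:C), moderate challenges may need both proteins to kill. So I'll titrate this lot in PBS and enter the smallest dose that consistently takes primed *Tlr4*−/− mice to humane endpoints, observing beyond two days. I'll begin near 25 mg/kg, although that number may not transfer between colonies. The caspase-11 knockouts must still outperform wild types, but losing roughly three quarters of them is no reason to back off.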